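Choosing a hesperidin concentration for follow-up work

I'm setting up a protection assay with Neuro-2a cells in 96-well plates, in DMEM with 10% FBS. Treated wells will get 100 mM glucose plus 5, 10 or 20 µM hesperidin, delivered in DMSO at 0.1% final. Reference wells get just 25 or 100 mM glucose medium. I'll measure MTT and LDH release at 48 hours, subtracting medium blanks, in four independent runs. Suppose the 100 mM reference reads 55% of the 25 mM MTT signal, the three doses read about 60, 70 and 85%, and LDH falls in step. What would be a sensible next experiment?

The treated wells differ from the 100 mM reference in two ways, since they contain both hesperidin and DMSO. DMSO can scavenge radicals and affect membranes, and 0.1% is about 14 mM, so a solvent effect deserves consideration. However, every dose contains the same amount, and a constant solvent effect cannot produce a rise from 60 to 85%. To explain the top result, DMSO would have to add 30 percentage points, yet the lowest dose, with identical DMSO, sits only 5 points above the reference. Neuro-2a cells also generally tolerate this concentration well. The missing vehicle control leaves the small gain at 5 µM uncertain, and any slight solvent toxicity would mean that protection is underestimated. Neither changes the ranking.

Another possibility is that hesperidin inflates the MTT signal, because some flavonoids reduce the dye directly. Hesperidin lacks the catechol group typical of the stronger reducers, and the concentrations are low. More importantly, direct dye reduction would not lower LDH release. Agreement between the two readouts favours a real decrease in injury.

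The additional 75 mM glucose also imposes an appreciable osmotic load, which could account for a substantial share of the damage. That affects what hesperidin can be said to protect against, but the load is the same at every dose and does not alter the choice of concentration.

The results therefore support concentration-dependent protection, and 20 µM is the sensible concentration to carry forward, recovering about two thirds of the lost MTT signal. The next experiment should test it at both 25 and 100 mM glucose, with 0.1% DMSO throughout, adding a mechanistic readout such as oxidative stress or caspase-3 activity. An arm with 25 mM glucose plus 75 mM mannitol, with and without hesperidin, would show how much of the injury and rescue is osmotic. Since the response has not plateaued, a 40 µM arm is also worthwhile if the compound stays dissolved.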